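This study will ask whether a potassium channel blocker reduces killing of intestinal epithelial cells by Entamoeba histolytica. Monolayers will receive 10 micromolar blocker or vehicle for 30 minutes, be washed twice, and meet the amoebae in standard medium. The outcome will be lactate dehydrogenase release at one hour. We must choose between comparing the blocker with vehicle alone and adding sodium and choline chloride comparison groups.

Treatments of unequal potency look alike near saturation. That matters when salts are added at tens of millimolar, where sodium and choline chloride themselves inhibit amoebic killing and dose curves are needed to distinguish them from KCl. Our micromolar pretreatment adds negligible salt and is washed away, so the problem does not arise. Each arm will have its usual amoeba-free and detergent wells for calculating percent killing. We will omit the salt groups and compare blocker with vehicle, reporting the difference and its confidence interval across independent experiments.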